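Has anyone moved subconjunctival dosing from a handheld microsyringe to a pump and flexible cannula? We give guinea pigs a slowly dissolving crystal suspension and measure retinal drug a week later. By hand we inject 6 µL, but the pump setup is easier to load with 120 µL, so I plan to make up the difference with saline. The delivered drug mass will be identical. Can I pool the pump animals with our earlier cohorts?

That twentyfold dilution stands out, because it could cut retinal levels severalfold despite the matched dose. A wider deposit covers more sclera but may lose more drug to conjunctival vessels, lymphatics or reflux. Fit the pump with a microsyringe and a low-dead-space cannula, keep 6 µL, and assay what exits the tip. Evidence for the size and cause of this effect is sparse. If you need 120 µL, compare both volumes through the pump with equal drug and excipient masses, and keep the cohorts separate meanwhile.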